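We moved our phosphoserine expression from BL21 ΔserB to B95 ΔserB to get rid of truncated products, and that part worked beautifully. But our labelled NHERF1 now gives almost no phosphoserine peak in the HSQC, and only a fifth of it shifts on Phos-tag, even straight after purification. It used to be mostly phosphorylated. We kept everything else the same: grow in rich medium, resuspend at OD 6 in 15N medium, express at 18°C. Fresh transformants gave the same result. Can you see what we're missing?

Most likely, your high-density, 18°C protocol doesn't carry over to B95. Under those conditions, phosphoserine incorporation often fails. In BL21, RF1 turned those failures into truncated products. Without it, near-cognate tRNAs supply residues such as Gln, Lys or Tyr, giving full-length, unphosphorylated protein.

Get an intact mass first, ideally on unlabelled protein made the same way. Relative to the serine form, pSer is +80 Da, Gln or Lys is +41, and Tyr is +76. Peptide MS/MS will settle any ambiguity.

1. If you find other residues, drop the resuspension and express warm. Dilute an overnight non-inducing starter 1:100 directly into complete 15N medium, such as Celtone complete. Budget for it as the whole medium. It also supplies the serine the strain needs, so skip free serine, which inhibits SerA. Grow at 37°C, aerate well, and induce at OD 0.6 to 0.8 with 1 mM IPTG.

2. Sites differ, so pilot 25, 30 and 37°C in 50 mL of the unlabelled medium, going below 37°C only if solubility requires it. Also test lower induction, so demand for the charged tRNA doesn't outrun supply. Expect some unmodified protein even then, and recheck the labelled batch.

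3. If you find serine, suspect dephosphorylation inside the cells, which inhibitors at lysis cannot undo. Compare harvests at 6, 12 and 20 hours, and stop before the phosphorylated fraction falls.

Include a B95 culture kept in rich medium. If that also shifts poorly, check the machinery plasmid and confirm the serB deletion by PCR. Score everything by Phos-tag, since yield hides this problem.

Your safest fallback, especially if NHERF1 needs 18°C, is your old protocol in BL21 ΔserB with a cleavable C-terminal His tag, so truncated products wash away. Keep the tag removable because NHERF1's own C-terminus binds its PDZ2 domain. High-resolution anion exchange may also rescue the phosphorylated fifth of your current prep.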